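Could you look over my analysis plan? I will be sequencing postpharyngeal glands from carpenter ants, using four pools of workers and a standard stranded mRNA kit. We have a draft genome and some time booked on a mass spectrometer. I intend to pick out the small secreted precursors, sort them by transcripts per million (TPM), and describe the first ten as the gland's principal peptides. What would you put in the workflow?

Before you name those ten, look at the reads along each gene. TPM includes reads from the 3′ untranslated region (UTR), so a long, deeply covered UTR can carry a thinly covered coding sequence (CDS) to the top. That happens with a pair of venom peptide genes in the ant *Tetramorium bicarinatum*, where a high rank does not bring abundant peptide. It is the exception there, and nobody knows how common it is in glands like yours. I would proceed as follows.

1. Align the reads to the genome and view each leader. Confirm its boundaries, since a draft annotation can join neighbouring genes.

2. Divide its average 3′ UTR depth by its average CDS depth. Do likewise for well-expressed transcripts from the same pool that match it in overall length and UTR length.

3. Let the comparison decide your route. Level coverage means that TPM can stay. A similar tilt in the controls means that you should deal with library bias first. A much stronger tilt in the candidate calls for checking repeats and related genes for misplaced reads.

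4. If the excess survives, score every candidate as bases aligned within the CDS divided by CDS length. Show both orders in the paper. This is the first thing to try, although it has not been shown to forecast peptide levels better.

5. Spend your instrument time on the secretion, concentrating on candidates whose two ranks disagree. Their coding RNA may really be scarce, or the library may have captured it badly, and the depth ratio cannot tell you which.

6. If an important peptide is missing from an untargeted run, set up a calibrated, targeted assay before dropping it, because survey runs overlook some peptides.

For any gene that owes its place to UTR reads, make the peptide measurement your condition for writing "principal".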